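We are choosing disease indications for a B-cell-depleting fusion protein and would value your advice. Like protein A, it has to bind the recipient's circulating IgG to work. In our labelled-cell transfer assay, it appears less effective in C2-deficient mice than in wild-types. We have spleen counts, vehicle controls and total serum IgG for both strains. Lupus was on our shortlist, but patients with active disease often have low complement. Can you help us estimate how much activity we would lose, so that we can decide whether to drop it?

Most people would take the ratio of knockout to wild-type depletion, perhaps adjust for total IgG, and call that the activity remaining without complement. That could make you abandon lupus for the wrong reason. Mice that have always lacked C2 may have a different antibody pool, and your whole shortfall could come from poorer complexes. Adjusting for totals cannot fix this, because subclasses differ greatly in how well they support depletion.

Before forecasting, find out whether the shortfall remains when both strains have the same IgG available.

1. Assign each genotype to drug or vehicle, with or without added IgG. Fund the four supplemented arms first.
2. Assay total IgG and subclasses before dosing.
3. Give all supplemented arms, vehicle included, 1 mg per mouse of the same polyclonal human IgG lot intraperitoneally. Do not use monoclonals, which may provoke fatal reactions at challenge.
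4. Wait 24 hours and transfer labelled cells from a shared donor pool, ideally including distinguishable non-target B cells. Dose four hours later.
5. Collect spleens at 72 hours and verify serum IgG. These timings come from protein A, so check that your drug's effect is complete by then.
6. Express depletion as 1 − (treated target recovery / mean vehicle recovery) for each genotype and IgG condition. Attach a confidence interval to the genotype gap, and confirm that the supplement alone leaves counts intact.
7. Cross-check in C3 knockouts and in wild-types whose complement is depleted acutely.

If the gap closes, C2 is not essential given suitable IgG, and your original counts do not justify dropping lupus on complement grounds. If it persists and the cross-checks agree, your concern becomes more credible, although a mouse ratio will not predict a patient's response.

Experience with this approach is limited, and extra IgG might hide modest dependence. Since partial loss matters to your decision, repeat at a submaximal drug dose.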